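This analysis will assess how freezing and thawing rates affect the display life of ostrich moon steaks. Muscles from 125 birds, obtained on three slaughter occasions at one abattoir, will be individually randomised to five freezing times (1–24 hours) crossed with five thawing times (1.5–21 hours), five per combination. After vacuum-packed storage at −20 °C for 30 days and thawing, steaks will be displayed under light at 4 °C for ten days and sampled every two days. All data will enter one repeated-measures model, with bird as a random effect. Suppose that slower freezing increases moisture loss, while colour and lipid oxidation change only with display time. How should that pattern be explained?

The pattern would indicate that freezing rate affects water retention, while display time governs colour and oxidation. Slow freezing produces larger, mainly extracellular ice crystals, which draw water from the fibres and damage their structure, so more escapes after thawing. Myoglobin and lipids then oxidise progressively under light and oxygen, at similar rates across treatments.

Differences between slaughter occasions, such as in pH or initial colour, could undermine this reading if treatments were aligned with occasions, or if the added variation swamped their effects. However, muscles are individually randomised, so each freezing time and each thawing time draws its 25 birds from across the occasions, making substantial alignment unlikely. All the birds come from one abattoir and the meat receives the same storage. Baseline differences between birds, including those due to occasion, enter the bird random effect. They may widen the intervals around treatment means somewhat, but largely cancel when rates of change during display are compared. Batch variation is therefore unlikely either to create the moisture trend or to conceal a large difference in deterioration.

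The initial interpretation stands. Faster freezing will be recommended to limit moisture loss, while neither freezing nor thawing rate, within the ranges tested, detectably changes display life as judged by colour and lipid oxidation.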